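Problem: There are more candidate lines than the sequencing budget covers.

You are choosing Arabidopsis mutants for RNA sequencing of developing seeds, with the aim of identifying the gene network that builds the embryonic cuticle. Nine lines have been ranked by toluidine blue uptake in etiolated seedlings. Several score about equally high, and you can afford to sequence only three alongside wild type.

Remedy: Choose by embryo permeability. Seedling rankings can favour lines whose barrier fails only after germination, sending you after the wrong network.

Dissect intact embryos that have finished expanding but have not dried, matching stages across lines. Give them one minute in 0.05% toluidine blue with 0.4% Tween 20, wash five times, and shortlist lines staining more than wild type.

If wild type turns blue, check for injury or harvest later. Its barrier only starts tightening around mid torpedo, well after appearing continuous. How often seedlings mislead is unknown, so check all nine.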